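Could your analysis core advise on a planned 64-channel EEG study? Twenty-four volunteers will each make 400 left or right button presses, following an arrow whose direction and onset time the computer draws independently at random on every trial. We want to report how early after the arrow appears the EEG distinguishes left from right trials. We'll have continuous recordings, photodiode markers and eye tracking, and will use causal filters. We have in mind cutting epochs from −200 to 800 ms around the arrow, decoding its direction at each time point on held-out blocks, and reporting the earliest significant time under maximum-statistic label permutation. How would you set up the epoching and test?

An onset estimate is most misleading when information appears earlier than the brain could have had it, so I would look first at how that could happen here. Anticipation and carryover from the previous press are both present in the EEG, but neither can predict a direction drawn independently on each trial. Zero-phase filtering could smear a later difference backward, but your filters are causal and can only delay it. The photodiode removes display lag from time zero.

Statistical leakage is similarly covered. Holding out whole blocks keeps neighboring trials from straddling training and test sets, and slow drift has no systematic relation to random labels. The maximum statistic accounts for searching across the epoch.

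What could survive all that is a mistaken interpretation. Left and right arrows differ on the retina, so the first decodable signal may well be visual. That would undermine a claim about when motor preparation starts, but you are asking when the EEG distinguishes the trials, and a visual difference answers that. Eye movements following the arrow could contribute too, though they generally come after the first visual response, and your eye tracking already shows their timing. Finally, the earliest significant time depends on sensitivity, so it marks when direction becomes detectable in these data, with the underlying difference possibly starting sooner. About 200 trials per direction in each of 24 people is a sound basis for that measurement.

I would therefore filter the continuous recordings, cut from −200 to 800 ms around the photodiode marker, and subtract the prestimulus mean. Within each participant, train a regularized linear classifier on the 64 channels at each time point, score it on held-out blocks, and average the resulting curves across participants. For the null distribution, shuffle direction labels within blocks, using the same shuffle at every time point, rerun the decoding, and keep the maximum of the group curve. Repeat that at least a thousand times and report the first poststimulus time exceeding the 95th percentile of those maxima. Your design supports that result, so go ahead as planned.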